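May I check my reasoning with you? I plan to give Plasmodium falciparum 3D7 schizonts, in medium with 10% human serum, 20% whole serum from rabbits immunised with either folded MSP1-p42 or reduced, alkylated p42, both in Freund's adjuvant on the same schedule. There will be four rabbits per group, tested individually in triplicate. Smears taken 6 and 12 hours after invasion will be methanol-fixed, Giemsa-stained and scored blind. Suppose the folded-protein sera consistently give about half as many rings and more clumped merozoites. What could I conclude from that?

Let's follow a parasite from schizont to counted ring. It ruptures its cell, meets rabbit serum as a free merozoite, and either invades or stays outside. Could our missing rings simply be late, or still inside schizonts? To explain a halving, a large share would have to be held back, and we would see leftover schizonts or catch-up between 6 and 12 hours. A steady deficit with more free clumps points to merozoites that got out but failed to get in. Any clumps lost during smearing would not alter our count of rings per red cell.

Could whole serum itself be removing them? Rabbit serum brings complement and antibodies against human red cells, and 20% is enough to matter. But both groups share the species, concentration, adjuvant and schedule, so that background would have to divide consistently by immunogen across eight rabbits, which is unlikely.

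Now let's trace the activity back to the immunogen. Reduction and alkylation destroy the disulphide-bonded EGF-like domains of p19, so antibodies to that material should recognise the merozoite surface poorly. It might also raise less antibody overall, which titres against both antigens would tell us, but that would still be a consequence of losing the native structure.

We can conclude that folded p42 elicits sera that reduce invasion by about half relative to the reduced, alkylated protein, supporting an important role for disulphide-dependent epitopes. The clumps fit antibody-mediated agglutination, although they do not establish how much of the block it causes. We would need pre-immune sera to say whether the reduced protein elicits any inhibition at all.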